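Anyone repairing a gene would assume that cells glowing with the inserted reporter are corrected. However, a reporter driven by its own promoter can shine while the therapeutic protein is nearly absent, possibly through interference between promoters. Generally, a marker that can appear without the working part inflates success.

Exercise.

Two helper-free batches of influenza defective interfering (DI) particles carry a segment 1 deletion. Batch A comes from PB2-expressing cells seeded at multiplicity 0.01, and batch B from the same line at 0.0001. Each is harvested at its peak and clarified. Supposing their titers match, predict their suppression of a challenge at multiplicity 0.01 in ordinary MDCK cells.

Solution. Matching titers are indirect evidence, and will be too optimistic if inactive material also registers. Titer corresponds to the glow, and the DI segment to the therapeutic protein. Although the mechanisms differ, both can come apart, so predicting a tie risks overrating a batch.

Because the cells supply PB2, neither plaques nor hemagglutination need reflect the segment. Expect B to contain less DI RNA and suppress less, potentially by over tenfold. Probably, particles lacking the segment multiply when co-infection is too rare to restore it. Measure deletion-junction copies relative to segments 5 and 8, run the challenge in replicate, and rank the batches by plaque reduction on non-complementing cells.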